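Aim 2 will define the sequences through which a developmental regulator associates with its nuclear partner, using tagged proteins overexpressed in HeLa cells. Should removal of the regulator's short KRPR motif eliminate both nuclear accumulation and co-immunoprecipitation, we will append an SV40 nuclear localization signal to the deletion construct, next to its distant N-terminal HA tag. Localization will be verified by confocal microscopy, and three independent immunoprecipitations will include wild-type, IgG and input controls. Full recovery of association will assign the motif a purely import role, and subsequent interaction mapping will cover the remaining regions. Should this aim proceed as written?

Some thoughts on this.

What does the rescue need to do? It must restore nuclear entry without replacing anything else the deletion removed. Confocal imaging will establish entry. The wild-type, IgG and input controls cover background and expression differences. Gross misfolding would probably prevent recovery, so it is unlikely to create a false rescue.

Does the SV40 signal supply only import? Its sequence is PKKKRKV. The deleted motif is KRPR. Both are short clusters of lysine and arginine with a proline. Suppose the partner recognizes KRPR through an acidic surface. The added peptide could then supply a similar contact, and both localization and association would return. A motif with two jobs would appear to have one.

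Does the distant position rule that out? It would help if the motif worked within a precisely folded interface. But short motifs often act from flexible regions and can keep working when moved. A signal beside a terminal HA tag should be well exposed. Overexpression could also let a weaker substitute contact look like full recovery.

Would the planned controls reveal this? I don't think so. The substituted interaction would be reproducible, nuclear and absent from the IgG lane. Mapping would then exclude the real binding site. I can't say that substitution is more likely than a pure import role. I am confident, though, that this experiment cannot separate them.

The aim should proceed with one change. Add a parallel rescue using an import signal without a basic cluster, such as the M9 sequence of hnRNP A1, and verify comparable nuclear accumulation. If both signals restore association, KRPR is very likely dispensable for binding, and mapping can move to the other regions. If only SV40 does, keep KRPR in the map as a probable contact.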